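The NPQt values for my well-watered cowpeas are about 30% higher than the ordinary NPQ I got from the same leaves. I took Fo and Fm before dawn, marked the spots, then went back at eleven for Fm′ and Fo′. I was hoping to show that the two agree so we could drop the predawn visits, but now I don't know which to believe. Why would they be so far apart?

Most likely your predawn Fv/Fm is a little below the 0.83 that NPQt assumes. NPQt is 4.88/(Fm′/Fo′ − 1) − 1, where 4.88 is the assumed Fv/Fo of an unquenched leaf, and it is very sensitive to that constant. A healthy leaf reading 0.80 has an Fv/Fo of 4.0, which turns an NPQ of 2.0 into an NPQt of 2.66, about the gap you see.

You can test this with the data you have. Replace 4.88 with each leaf's predawn (Fm − Fo)/Fo and recalculate. If the gap closes, you have the explanation. The lower starting value could reflect your instrument's sensitivity to PSI fluorescence, or quenching that persists overnight, which ordinary NPQ misses.

If a gap remains, check these in order:

- Fo′ may be too high, which inflates NPQt. Sunlight leaking in or inadequate far-red leaves centres closed. Cover the leaf and head with black cloth for the far-red step only, and check that the trace plateaus. Measured values consistently above Fo/(Fv/Fm + Fo/Fm′) are consistent with this, though photoinhibition can do the same. On some instruments, far-red also slightly brightens the measuring light, so toggle it on a fluorescence standard and divide readings taken under far-red by the on/off ratio.
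- The signal scale may have changed between visits, which biases ordinary NPQ. Keep the gain, measuring intensity, distance and angle identical, blot off dew, and read a fluorescence standard at both times to catch temperature drift.
- The pulse may not saturate at eleven. This inflates both estimates, but NPQt more. Try a stronger or multiphase flash and see whether Fm′ rises.
- NPQt and that Fo′ formula both assume equal NPQ in open and closed centres. It may be weaker in open ones, raising Fo′ and NPQt even with good technique. This is uncertain in cowpea, but suspect it if the remaining gap grows with NPQ.

For now, I'd report ordinary NPQ as the quenching developed since dawn and label NPQt separately. You can probably still drop most predawn visits. Use your mean predawn Fv/Fo as the constant, state that you've done so, and test it on another day with 15 to 20 new leaves, plotting the difference between methods against their mean. Keep a predawn subset for each genotype and any stress treatment, because a shift in baseline would otherwise look like a change in daytime quenching.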